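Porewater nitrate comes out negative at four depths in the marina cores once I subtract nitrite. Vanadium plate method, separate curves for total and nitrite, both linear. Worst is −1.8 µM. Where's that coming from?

Most likely nitrate is near zero at those depths, as is usual below the top centimetre or so of marina mud, and a small mismatch between the assays pushes the difference negative. Both curves can be linear and still disagree. I'd consider these causes, in order:

- Nitrite may respond differently in the total assay, since some can be lost, or its colour can fade, during the vanadium incubation. Suspect this if the negatives track nitrite. Run nitrite standards through the full vanadium procedure, use that slope to subtract nitrite's share of the absorbance, and convert the remainder with the nitrate slope.
- The porewater may suppress the total. Salt affects the vanadium response, and sulfide and ferrous iron can interfere with colour formation. Match the standards' salinity and dilute where sensitivity allows. For sulfide, precipitate with zinc acetate and spin it down, treating standards alike.
- The blanks may be off. Nitrate in your blank water lowers every total, while colour or haze can inflate nitrite. Use fresh blank water and run sample blanks without NED. If the totals themselves are negative, start here.
- It may be subtraction noise. With 30 µM nitrite, a 3% error in each assay gives about 1.3 µM of uncertainty, so −1.8 is unremarkable. With only a few µM, it suggests real bias.

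One plate should separate these. Run nitrate and nitrite standards with vanadium, nitrite standards without it, and the four samples in triplicate in both assays: neat, diluted twofold and spiked with 10 µM nitrate. Unequal slopes with vanadium point to the first cause, while recovery below about 90% that improves on dilution points to the matrix. Seal the plate well and avoid the outer wells when heating.

If poor recovery remains unexplained, measure dissolved copper, since marina mud can hold antifouling paint. Porewater rarely reaches the roughly 2 µM needed, but above that copper can lower the total while sparing the nitrite assay, probably because vanadium reduces it to Cu(I), which destroys the dye's precursor.

If nitrite dwarfs nitrate, remove it with sulfamic acid and measure nitrate directly against identically treated standards. Keep the negative values in your dataset, and report those within the combined uncertainty as below detection.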